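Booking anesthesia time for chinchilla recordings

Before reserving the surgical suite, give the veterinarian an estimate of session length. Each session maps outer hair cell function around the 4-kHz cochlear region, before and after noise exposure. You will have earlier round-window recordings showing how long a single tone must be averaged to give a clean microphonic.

1. Budget for two conditions. Local function is measured by subtracting the complex probe-frequency response with a suppressor tone from the response without it. This residual sets the recording time.

2. Set the suppressor to each target place's frequency, and divide by 2.1 for the probe. The residual reflects the suppressor's place, where these probe-driven currents add nearly in phase. Expect it about 8 dB below the probe-alone response. Nearly equal tones select currents that largely cancel, leaving it about 18 dB down.

3. Multiply single-tone averaging time by 2 × 10^(D/10) per condition, where D is that shortfall in decibels. This matches the single-tone signal-to-noise ratio, assuming independent noise. One second becomes about 13 seconds with the wide spacing, or 125 with the close spacing.

4. Total both conditions across all places, repeats and both maps, then add surgery and exposure time.

5. Confirm D at several neighboring frequencies, using a 30 dB SPL probe and 55 dB SPL suppressor, because these estimates rest on limited evidence. Spectral ripples do not justify a shorter booking, since even weak components produce them.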